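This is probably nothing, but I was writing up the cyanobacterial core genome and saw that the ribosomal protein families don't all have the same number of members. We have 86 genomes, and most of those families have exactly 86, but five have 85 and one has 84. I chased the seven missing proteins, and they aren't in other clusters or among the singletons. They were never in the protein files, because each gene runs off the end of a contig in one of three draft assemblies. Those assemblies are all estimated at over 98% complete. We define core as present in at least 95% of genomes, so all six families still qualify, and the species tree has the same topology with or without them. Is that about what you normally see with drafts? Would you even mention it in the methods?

Yes, that's entirely normal for drafts, and you've already done the check that matters. Seven missing proteins across three assemblies, each explained by a contig end, is just the sort of loss a 95% core threshold is meant to absorb. It also fits with completeness above 98%, since that is an estimate from marker genes and doesn't promise that every gene is intact.

I'd give it a sentence or two, mainly because a reader who sees 84 or 85 in a supplementary table may wonder about it. Something like this would do:

"Core families were defined as those present in at least 95% of genomes (82 of 86). Seven ribosomal protein genes from six families were truncated at contig ends in three draft assemblies and were absent from the predicted proteomes; excluding these families did not alter the species tree topology."

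If you have a presence and absence table, mark those seven as truncated so nobody reads them as gene losses. There's no need to reassemble or rerun anything, so carry on with the write-up.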